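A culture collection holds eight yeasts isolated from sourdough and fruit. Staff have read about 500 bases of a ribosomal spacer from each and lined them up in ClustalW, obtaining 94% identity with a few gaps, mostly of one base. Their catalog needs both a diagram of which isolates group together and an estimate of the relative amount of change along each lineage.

Start with how spacers diverge. An insertion and a nearby deletion leave two gaps in the true alignment. ClustalW may find a mismatch or two cheaper, closing both gaps and pairing unrelated bases. Overall identity scarcely registers this.

Next, write the tree's likelihood as the product of its column likelihoods. An indel model draws its extra information from gapped columns, which are precisely the ones being distorted. Its gain in correct groupings can thus fall to zero or slightly below. A score that includes branch lengths measures something different, and there an advantage of around a tenth can persist.

The catalog therefore needs two choices. Treat gaps as missing for the grouping diagram, and favor the indel model for relative change.

Since only limited simulations support this, test it by simulating comparable spacers, deleting the gap characters, and realigning identically. From the topology success rates, compute 100 × (indel − missing) / max(indel, missing), bootstrapping over trees. Separately, compare branch score distances after scaling every tree to unit mean branch length.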